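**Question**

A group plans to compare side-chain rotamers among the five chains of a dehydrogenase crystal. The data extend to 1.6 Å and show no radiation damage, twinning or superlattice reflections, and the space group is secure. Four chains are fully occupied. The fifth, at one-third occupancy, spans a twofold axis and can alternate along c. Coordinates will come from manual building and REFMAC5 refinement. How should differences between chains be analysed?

**Model answer**

Radiation damage often confounds side-chain comparisons, but these data show none.

The important asymmetry is that one member of the comparison is seen superimposed on another object, while the rest are seen alone. Features in a composite image are easily credited to the wrong contributor, and errors confined to one member then resemble real peculiarities of it.

The fifth chain shares its density with a symmetry mate of equal weight. Misassigned side chains would tend to exaggerate its differences from the other four, suggesting a distinct conformational state.

It should therefore be rebuilt without overlap before any rotamers are counted. Triple c temporarily, with sites holding one orientation, the other and a vacancy, and give every chain full occupancy. Reindex as (h, k, 3l). Extend the free-R flags to all reflections, measured or not, retaining the old assignments, so that REFMAC5 inserts calculated terms and separates the molecules. Keep the translated ordered chains identical, and never count them as extra samples.

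Two-thirds of the map terms now come from the model, so an attractive fit cannot confirm an unusual rotamer. Validate geometry and rotamers every round. Collapse to the true cell with the fifth chain at 0.33, refine against the original data, and check R-free and difference density. Use this five-chain model for both the comparison and deposition.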